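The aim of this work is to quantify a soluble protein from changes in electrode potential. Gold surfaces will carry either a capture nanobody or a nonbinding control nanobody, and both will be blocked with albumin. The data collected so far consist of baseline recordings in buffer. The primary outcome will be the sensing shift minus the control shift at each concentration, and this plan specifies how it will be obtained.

The customary approach is to store electrodes in buffer, obtain steady blanks and subtract. However, proteins that rinse away can still shift an albumin-blocked control, creating an error that blanks never expose and subtraction attributes to the target. We will therefore hold both electrode types overnight in 1× PBS with 10 nM lysozyme at 4 °C. Since this treatment has had limited testing, subtraction will proceed only if spare controls stay within blank scatter in analyte-free matrix and across the analyte range, while sensing electrodes retain their concentration dependence.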